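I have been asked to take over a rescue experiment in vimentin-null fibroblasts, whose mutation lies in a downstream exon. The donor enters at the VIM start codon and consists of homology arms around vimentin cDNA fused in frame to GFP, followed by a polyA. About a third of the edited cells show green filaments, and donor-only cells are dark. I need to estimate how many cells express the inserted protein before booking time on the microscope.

I will count the green cells and divide by all live cells, taking my threshold from the donor-only sample. I would distrust that number if GFP had its own promoter behind the cDNA, because it could then shine while the native promoter was suppressed and vimentin was absent. My donor has no added promoter, and GFP is part of the vimentin molecule itself. Seeing green filaments means seeing the inserted protein. About a third is therefore the right estimate, and I can book the microscope on that basis.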